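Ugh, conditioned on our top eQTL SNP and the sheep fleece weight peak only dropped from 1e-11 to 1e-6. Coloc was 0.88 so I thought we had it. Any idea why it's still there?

My best bet is that there are two fleece weight signals and your eQTL accounts for one. That is compatible with H4 of 0.88, because standard coloc assumes one causal variant per trait and mostly follows the strongest. Your gene is still a good candidate.

The quickest check is to condition on the fleece weight lead SNP instead. If a peak remains, suspect a second signal. If everything disappears, your eQTL SNP is probably an incomplete proxy for a single one.

1. A second causal variant is likeliest if the residual lead has low LD with the eQTL SNP, say r² below 0.1. Fit both together in the mixed model, then run coloc.susie, or rerun coloc on each signal conditioned on the other.
2. The top eQTL SNP may tag a shared variant imperfectly, which is common with small expression panels or uneven imputation. Your z score fell from about 6.8 to 4.9, roughly what a single signal would give at r² near 0.5. Check that LD and the imputation quality, then condition expression on the fleece lead. If the eQTL vanishes too, sharing remains plausible. If it stays strong, distinct linked variants become more likely.
3. The conditioning may be off if you used summary statistics with outside LD, especially from another breed mix. Refit with the SNP dosage as a covariate in the original animals.
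4. Both SNPs may tag an ungenotyped variant, such as a structural one. Consider this if no single SNP clears the peak but a local haplotype does, and inspect sequence from contrasting carriers.

Color the regional plots by LD with the eQTL SNP before and after conditioning, which often makes the answer obvious. If LD is too extensive to resolve it, report colocalization with a residual association, and try another breed or allele-specific expression in skin. I would want replication before calling a 1e-6 residual a second QTL.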